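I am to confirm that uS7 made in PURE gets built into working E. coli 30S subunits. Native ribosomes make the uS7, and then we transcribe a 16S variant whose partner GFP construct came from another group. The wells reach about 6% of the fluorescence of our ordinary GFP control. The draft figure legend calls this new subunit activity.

Fluorescence comes from any ribosome that reads the reporter. Native leak on published orthogonal Shine–Dalgarno (SD) sites varies by lab, from undetectable to roughly 10%, so it could explain everything here. Using only native ribosomes in our PURE, I will divide this reporter's output by a normal reporter's. If it leaks, I can complement both the standard strong SD and the anti-SD, supply bS1, and remeasure. That may reach background, about 2%, and distinguish new subunits better. They may read other messages, provided native ribosomes ignore mine.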